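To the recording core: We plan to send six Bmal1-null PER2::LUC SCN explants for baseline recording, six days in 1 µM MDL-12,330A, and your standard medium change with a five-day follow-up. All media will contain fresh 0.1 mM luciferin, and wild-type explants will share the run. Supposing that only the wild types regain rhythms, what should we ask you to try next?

Thanks for asking ahead. Exhausted substrate is most people's first thought, but the fresh luciferin makes that unlikely.

We'd look instead at using self-sufficient cellular clocks as the benchmark for a rhythm that needs the whole network. After days of suppression, the former can rebound while the latter stays silent but recoverable, and we don't know why. Your wild types would therefore say little about the mutants, and stopping there could make a temporary silence look like permanent damage.

Ask us for a second washout. Although the evidence is limited, Bmal1-null explants usually need one after this drug. At the end of the five days, we'd move all inserts into 1.2 mL of warm, drug-free medium with luciferin, reseal, and record at 36 °C for at least a week. We'd look for repeated peaks resembling each baseline, since one peak after handling doesn't count. Please hold off on viability challenges until that recording is complete.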